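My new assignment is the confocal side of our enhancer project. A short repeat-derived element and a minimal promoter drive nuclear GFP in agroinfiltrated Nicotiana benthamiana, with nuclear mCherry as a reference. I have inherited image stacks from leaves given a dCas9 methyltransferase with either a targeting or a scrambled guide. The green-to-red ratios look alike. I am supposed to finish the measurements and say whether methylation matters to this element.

Measuring more nuclei won't help if the leaf already methylated the element, leaving my enzyme little to add. I need dCas9-TET1 to take methylation away. I'll run central and end guides individually, because editing seems local, then divide the targeting/scrambled fluorescence ratio for active TET1 by that for dead TET1 within each leaf. Below one, methylation supports expression; above one, it represses it. Evidence for host methylation is thin, so I'll bisulfite sequence scrambled and targeted patches. If the baseline looks saturated, I'll test added methylation in budding yeast, which has none.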